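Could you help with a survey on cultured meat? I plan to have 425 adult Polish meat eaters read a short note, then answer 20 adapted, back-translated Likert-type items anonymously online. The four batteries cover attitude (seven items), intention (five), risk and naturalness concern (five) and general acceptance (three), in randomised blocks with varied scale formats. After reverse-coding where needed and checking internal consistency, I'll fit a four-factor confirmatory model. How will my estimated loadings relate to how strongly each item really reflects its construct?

A loading measures how strongly an item follows whatever its battery shares, so the main question is how much of that shared variation comes from something other than the construct. Neighbouring items in the same format can attract similar answers. Randomising blocks and varying formats reduces systematic carry-over between batteries, although items within a battery still sit together, and any response tendency common to them will be absorbed into their factor. Internal consistency would not reveal this.

As a rough illustration, items with true standardised loadings of 0.75 correlate at about 0.56. If shared presentation added 0.05 to those correlations, the estimated loadings would be about 0.78. Making a battery with true loadings of 0.50 appear to load at 0.75 would require an added correlation of about 0.31. That is implausibly large for a short, anonymous questionnaire on a subject likely to produce real differences of opinion, unless items are near paraphrases or careless responding is widespread. Effects confined to adjacent pairs would tend to appear as residual correlations.

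Coarse response categories can push the other way. Treating five- or seven-point answers as continuous usually lowers loadings by a few hundredths, and an ordinal estimator such as WLSMV largely addresses this. With 425 respondents, sampling errors should be of similar size, roughly 0.02 to 0.05, with the three-item acceptance factor probably the least securely estimated.

Provided the four-factor model fits adequately, the estimated loadings should therefore be good approximations of how strongly the items reflect their constructs in this population, perhaps with slight inflation from shared presentation. Strong and weak items should be distinguishable, while differences of around 0.05 should not be used to rank them. The planned analysis can proceed, reporting standardised loadings with intervals and the correlations among factors.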